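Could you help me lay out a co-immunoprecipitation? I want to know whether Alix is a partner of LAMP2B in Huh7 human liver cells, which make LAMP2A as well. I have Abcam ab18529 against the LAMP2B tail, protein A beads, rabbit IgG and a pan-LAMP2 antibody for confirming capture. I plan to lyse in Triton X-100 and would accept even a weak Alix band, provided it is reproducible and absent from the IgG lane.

The most important addition is a LAMP2A-specific blot of your eluate. Despite its label, ab18529 precipitates substantial LAMP2A from human cell lysate. Alix and CD63 co-precipitate with LAMP2A and show up weakly in anti-LAMP2B pulldowns, presumably carried there by LAMP2A. A weak, reproducible Alix band with a clean IgG lane could therefore meet your criteria without being a LAMP2B partner. Your lot and your cells might behave differently, so test them as follows.

1. Obtain an anti-LAMP2A antibody such as ab18528. Your pan-LAMP2 antibody detects both isoforms, so it would appear to confirm capture whichever one was on the beads.

2. Prepare one lysate and save some as input. Divide the rest equally among ab18529, anti-LAMP2A and matched rabbit IgG, and wash and elute all three identically.

3. Blot the input and all three eluates for Alix and specifically for LAMP2A.

4. Read the LAMP2A blot first. If the ab18529 lane is no stronger than IgG, while the input and anti-LAMP2A lanes show that detection worked, interpret Alix as you normally would. If it is stronger, your pulldown is mixed. Be especially wary if Alix is faint with ab18529 and strong with anti-LAMP2A.

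5. With mixed capture, I would start by repeating the experiment in Huh7 cells lacking only LAMP2A, which may settle the matter. A knockout of the whole LAMP2 gene will not do, as it removes LAMP2B too. Check that LAMP2B and Alix are still in the input, and include IgG again. If Alix still comes down above background, it does not need LAMP2A to do so.

While you wait for those cells, leave Alix unassigned if it appears in both pulldowns, and write that it co-precipitates with an anti-LAMP2B antibody that also recovers LAMP2A.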